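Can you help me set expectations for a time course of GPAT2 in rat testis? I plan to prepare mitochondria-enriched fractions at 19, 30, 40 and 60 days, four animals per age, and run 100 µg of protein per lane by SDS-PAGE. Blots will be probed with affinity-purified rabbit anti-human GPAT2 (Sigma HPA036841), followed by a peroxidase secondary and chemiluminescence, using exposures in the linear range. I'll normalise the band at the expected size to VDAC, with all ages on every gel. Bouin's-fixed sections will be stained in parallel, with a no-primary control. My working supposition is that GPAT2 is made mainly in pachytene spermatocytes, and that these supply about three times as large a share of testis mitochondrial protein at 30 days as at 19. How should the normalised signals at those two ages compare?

The straightforward expectation is a GPAT2/VDAC ratio about three times higher at 30 days than at 19. You are loading equal amounts of mitochondria-enriched protein, so if the cells making GPAT2 supply three times as much of it, and their GPAT2 content per unit of mitochondrial protein stays similar, each lane holds about three times as much GPAT2. The direction fits rat development, since pachytene spermatocytes are only beginning to accumulate around day 19 and are abundant by day 30.

What could undo this is the denominator. The cell population changes between these ages, and germ cells and somatic cells need not have identical amounts or isoforms of VDAC. To erase the rise, though, VDAC per microgram of the fraction would itself have to triple. That is implausible for an abundant outer membrane protein in a tissue that already has plenty of mitochondria at both ages. A modest shift is more realistic: if VDAC moved by 20% either way, you would measure roughly 2.5-fold to 3.8-fold. Your equal loading also makes any such drift visible in the raw VDAC bands.

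The rest of the design supports a quantitative comparison. The antibody may bind rat GPAT2 less strongly than human, but that factor is the same at both ages and cancels in the ratio. Having every age on each gel and keeping exposures linear preserves the fold difference, and four animals per age should ordinarily resolve a change this large. The 19-day band will be the fainter and less precise measurement, so individual ratios will scatter. In the sections, expect more stained spermatocytes at 30 days, without each cell necessarily being darker.

The straightforward expectation holds. With the 19-day normalised signal set to 1, expect roughly 3 at 30 days, reflecting the larger contribution of pachytene spermatocytes to the mitochondrial pool.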